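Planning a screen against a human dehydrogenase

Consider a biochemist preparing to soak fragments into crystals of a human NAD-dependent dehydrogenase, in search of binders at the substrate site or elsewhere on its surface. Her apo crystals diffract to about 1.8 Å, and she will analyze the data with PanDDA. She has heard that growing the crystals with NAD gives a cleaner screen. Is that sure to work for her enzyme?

It is not certain. The remedy works for human deoxyhypusine synthase, where NAD orders loops that otherwise produce most of an overwhelming number of false events, but it has not been established for other enzymes. The possibility deserves a check, because a crystal can diffract well while the loops at its empty cofactor site are disordered, and PanDDA can mistake their variable density for binding.

She should refine a few apo structures and a few NAD co-crystal structures, then compare the density and B-factors around the cofactor site. Loops that become ordered with NAD call for screening the co-crystals. Loops that are already ordered and reproducible without it justify an apo pilot. Disorder in both forms is a reason to try a new construct or crystal form.

The price of including NAD is the loss of its pocket, which is not her target. She should therefore let the comparison choose the crystals, and include NAD if she has no opportunity to compare.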